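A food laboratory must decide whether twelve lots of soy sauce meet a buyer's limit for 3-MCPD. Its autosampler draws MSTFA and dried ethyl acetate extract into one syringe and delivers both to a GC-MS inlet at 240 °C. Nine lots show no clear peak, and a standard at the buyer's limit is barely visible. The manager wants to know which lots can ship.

**Can the nine lots ship?**
Not yet. MSTFA boils near 130 °C and probably leaves the hot liner before reacting fully, so contamination could be missed.

**What should change?**
Set the inlet near 100 °C, with 60 seconds splitless. Expect under half the fully derivatized response. If programmable, ramp from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, for roughly half or better.

**What must precede release?**
Results differ between laboratories, so scan temperatures around 100 °C. Then recalibrate with labeled 3-MCPD, verify spikes at the limit and rerun the lots.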